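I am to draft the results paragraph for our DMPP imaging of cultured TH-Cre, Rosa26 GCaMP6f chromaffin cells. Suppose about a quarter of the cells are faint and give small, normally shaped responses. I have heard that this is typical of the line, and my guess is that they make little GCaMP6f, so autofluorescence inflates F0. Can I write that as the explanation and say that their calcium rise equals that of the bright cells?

No, both statements go beyond the evidence. I can say that this driver labels patchily and that faint cells give a DMPP-evoked F/F0 around seven to eight times lower than bright cells, with closely matched kinetics. My explanation is reasonable, because subtracting cell-free background leaves autofluorescence in the denominator. But lower resting calcium and a smaller rise could also produce a faint cell with a small ratio.

To distinguish these, I need both kinds of cell in one dish. I'll record DMPP, saturate with ionomycin and high calcium, and subtract reporter-negative cells throughout. If the faint cells top out much lower while DMPP takes them a similar fraction of the way, I can argue for weak expression.

Today I'll name the groups "high basal fluorescence" and "low basal fluorescence," give their counts, amplitudes and kinetics separately, and offer expression as one possibility. I'll schedule the saturation experiment and request Sox10-Cre mice for future cultures, since they give full labeling and uniformly large responses.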